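When Geobacillus spores fail to germinate in sugar, it is tempting to conclude that the strain cannot respond. The fault may lie in their preparation. Standard heat activation almost eliminates the response of ethanol-cleaned spores, possibly because the solvent leaves a membrane or germination protein vulnerable.

An empty lane on a protein blot invites a similar verdict, that the protein was never made. Yet a very hydrophobic protein can disappear after ordinary warming in detergent at 37 °C, probably by aggregating, while other proteins are detected as usual.

Each negative is produced by a temperature step too familiar to attract blame.

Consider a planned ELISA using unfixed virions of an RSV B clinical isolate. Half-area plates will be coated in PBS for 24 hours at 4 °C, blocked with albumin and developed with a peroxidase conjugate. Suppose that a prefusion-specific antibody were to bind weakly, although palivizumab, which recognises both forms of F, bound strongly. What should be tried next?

One property would again be missing from otherwise sound material after a standard incubation, as happens when its least tolerant structure gives way. Weak prefusion binding matches the failed germination, and palivizumab matches the unaffected bands. The antibody or isolate might be rejected unfairly. The resemblance implies no shared mechanism, and here the suspect is cold.

Many RSV isolates are, for unknown reasons, less stable at 4 °C than at 20 °C. A day's refrigeration can deplete prefusion signal while total F persists. Take a fresh aliquot, coat for one to two hours at 20 °C, and probe immediately. Compare this with 12- and 24-hour coats at both temperatures, in triplicate, calculating P/(P + T) from the background-subtracted prefusion and total signals. If cold is responsible, the index should fall furthest after a day at 4 °C. Keep the brief 20 °C coat unless the chilled wells do as well.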